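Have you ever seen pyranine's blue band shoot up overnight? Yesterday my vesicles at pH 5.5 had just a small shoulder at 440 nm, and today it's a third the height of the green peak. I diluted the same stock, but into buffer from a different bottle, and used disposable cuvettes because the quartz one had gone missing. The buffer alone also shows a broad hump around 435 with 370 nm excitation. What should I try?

The extra blue signal is most likely background from the disposable cuvettes or the new buffer, since you see it without any dye. Water's Raman peak falls near 423 nm with 370 nm excitation, but it is narrow and wouldn't explain a broad hump.

Keeping the same settings, I'd try these in order:

1. Scan pure water in one of the disposable cuvettes. If the hump is there, suspect the plastic and borrow a quartz cell. An optical glass fluorescence cell also works at these wavelengths.

2. If water is clean, scan the new buffer in that same cuvette. A hump now points to the bottle, perhaps from leached plastic additives or microbial growth. Go back to yesterday's buffer or make it fresh in clean glass, and check the pH.

3. Dilute the vesicle stock again using the clean combination. You should get yesterday's small shoulder back.

If the blue band stays high over a clean blank, compare it with free dye in that buffer. Normal free dye would point to a change in the vesicle stock, so make a fresh batch.

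You may be able to rescue today's spectra by subtracting the matching blank. Exciting at 400 to 405 nm should also help, because protonated pyranine absorbs more strongly there, though the Raman peak moves to about 465 to 470 nm.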